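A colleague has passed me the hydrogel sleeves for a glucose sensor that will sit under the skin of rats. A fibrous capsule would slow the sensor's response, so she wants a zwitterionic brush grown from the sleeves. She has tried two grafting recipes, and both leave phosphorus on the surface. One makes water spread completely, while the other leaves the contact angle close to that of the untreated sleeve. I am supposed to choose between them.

A contact angle reports wetting, and it cannot reliably predict fibrosis. A brush a few nanometres thick can prevent encapsulation while hardly shifting the angle. One that is micrometres thick can wet perfectly, roughen the gel, and scar far worse than an untreated surface. Her unimpressive recipe may therefore be the better one, since the phosphorus shows that it did graft.

I will measure both kinds of sleeve and a bare one by optical profilometry, keeping the settings fixed. I want a coating that adds no roughness, and I will reject any that multiplies it.

I also need to see how much sacrificial initiator she dissolved in each bath. The number of repeat units is about conversion × [monomer]/[free initiator], and I am aiming for ten. If neither recipe comes close, I will graft fresh sleeves at 500 mM monomer and 50 mM free initiator, following conversion by NMR.

I am borrowing this reasoning from the mouse peritoneum, and roughness has not been isolated as the cause. Before we build sensors, I will compare capsules around coated and bare sleeves under rat skin.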